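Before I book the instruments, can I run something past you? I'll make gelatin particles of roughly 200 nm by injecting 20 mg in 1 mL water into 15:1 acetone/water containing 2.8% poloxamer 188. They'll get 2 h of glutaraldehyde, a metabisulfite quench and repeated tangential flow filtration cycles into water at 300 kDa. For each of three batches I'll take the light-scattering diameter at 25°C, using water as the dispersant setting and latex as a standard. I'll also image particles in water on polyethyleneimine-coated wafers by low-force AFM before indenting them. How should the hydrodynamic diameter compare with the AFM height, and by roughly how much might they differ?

Light scattering measures diffusion and reports an intensity-weighted diameter that includes the swollen gel and its loose outer chains. Larger particles count disproportionately. AFM counts particles individually and measures how far each stands above the wafer when the tip meets resistance.

Residual poloxamer could affect either measurement by raising viscosity, forming micelles or coating surfaces. However, its roughly 8 kDa chains pass easily through a 300 kDa membrane, and at 25°C it is mostly unassociated, especially once diluted. A viscosity error of several percent would require a substantial fraction of the starting concentration to survive repeated washing. Without gelatin particles, the residue would give only weak scattering from objects a few nanometres across, and no 200 nm population. An adsorbed layer might add several nanometres, too little to change the comparison.

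Deformation matters more. Crosslinked gelatin remains a soft hydrogel, so adhesion to polyethyleneimine spreads it, and even a gentle tip compresses its outer layer. Imaging in water avoids drying collapse, but some flattening remains. This acts in the same direction as intensity weighting, which alone could plausibly contribute 10–20% for a reasonably narrow distribution.

The hydrodynamic diameter should therefore exceed the AFM height. As a rough estimate, a 200 nm reading should correspond to heights of 100–160 nm, or 20–50% lower, with softer particles flattening further. Such a gap is expected and does not by itself indicate aggregation or contamination. AFM widths may exceed 200 nm through spreading and tip broadening, so each particle's measured height should set its indentation depth.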